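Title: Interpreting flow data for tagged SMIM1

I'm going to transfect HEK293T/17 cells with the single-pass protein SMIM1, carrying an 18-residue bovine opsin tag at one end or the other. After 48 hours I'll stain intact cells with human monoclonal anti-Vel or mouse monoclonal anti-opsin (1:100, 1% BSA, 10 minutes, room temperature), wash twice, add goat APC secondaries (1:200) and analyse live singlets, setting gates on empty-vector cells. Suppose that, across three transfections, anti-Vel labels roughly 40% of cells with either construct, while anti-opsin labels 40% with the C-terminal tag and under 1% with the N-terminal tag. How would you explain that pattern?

A newly made SMIM1 molecule enters the ER membrane with one end in the lumen and the other in the cytosol. It keeps that orientation through the secretory pathway, so the luminal end becomes extracellular. During staining, antibodies can reach only that end on a live cell. Anti-Vel labelling of about 40% with either construct shows that both reach the surface, with the percentage probably reflecting transfection efficiency.

One possibility is that the N-terminal tag is outside but invisible, because it is glycosylated or clipped off. The opsin tag does contain glycosylation sites, but the same sequence is readily detected at the C-terminus after passing through the same compartments. Masking or cleavage would have to be almost complete, specific to one end and harmless to the Vel epitope. Moreover, a single-pass protein with its C-terminus outside should have its N-terminus inside, which already explains the negative result.

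A second possibility is that a tag reverses the orientation. Yet both constructs display the Vel epitope, which is extracellular on native red cells, in similar proportions of cells. If that required an external N-terminus, the Vel-positive cells carrying the N-terminal tag should also bind anti-opsin, and virtually none do.

Finally, the cells remain active during ten minutes at room temperature and the subsequent washes, so some bound antibody could be internalised. Uptake is slow at that temperature, and it could hardly erase anti-opsin staining while sparing anti-Vel on the same protein.

The pattern is best explained by surface SMIM1 having type II orientation, with a cytoplasmic N-terminus and an extracellular C-terminus carrying the Vel epitope. The N-terminal tag is simply out of reach, and it should become detectable after permeabilisation.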